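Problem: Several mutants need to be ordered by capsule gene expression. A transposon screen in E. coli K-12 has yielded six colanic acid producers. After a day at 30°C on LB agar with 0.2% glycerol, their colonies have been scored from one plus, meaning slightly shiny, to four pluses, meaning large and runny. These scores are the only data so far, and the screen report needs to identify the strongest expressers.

Rank the mutants by wza transcript level, and list their order as undetermined until you have it. Runny colonies can mainly reflect shed polymer. A one-plus mutant that anchors its capsule may express the genes much more strongly than a four-plus mutant.

1. Grow the mutants and parent in broth under the plate conditions. Collect exponential and stationary samples, since rankings can shift.
2. Test the harvest by spinning 1 ml at 3,300 × g for 10 minutes. Divide turbidity halfway down the tube by the starting value. A ratio well above the parent's suggests anchored capsule. Exclude viscosity by confirming that resistance persists after dilution and that added wild-type cells sediment.
3. Include any suspended cells in the RNA extraction, because decanting may discard the cells you want.
4. Run RT-qPCR for wza, adding rprA as a second Rcs readout. Normalize to 16S rRNA, then to the parent.

Do not simply invert the scores. The supporting evidence is narrow, and strong activation has not been shown to cause anchoring.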